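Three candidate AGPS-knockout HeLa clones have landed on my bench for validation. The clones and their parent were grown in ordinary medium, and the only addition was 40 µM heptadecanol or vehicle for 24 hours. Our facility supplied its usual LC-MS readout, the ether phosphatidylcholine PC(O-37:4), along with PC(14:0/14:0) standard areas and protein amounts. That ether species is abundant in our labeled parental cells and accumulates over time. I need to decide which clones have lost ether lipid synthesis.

Is a phosphatidylcholine (PC) readout enough? It becomes misleading when cells receive extra palmitate, which can lower labeled ether PC in wild type and leave it flat in beta-oxidation mutants whose ether phosphatidylethanolamine recovers. These cultures received only the labeling alcohol or vehicle. Without added fatty acid, either class detects a synthesis defect, so I can use the facility's readout as it stands.

For every sample, I will divide the PC(O-37:4) area by the PC(14:0/14:0) area, multiply by the amount of standard, and divide by milligrams of protein. Subtracting each line's vehicle value from its heptadecanol value gives net incorporation, which I will report in arbitrary units.

Then I will compare each clone directly with the parent. Heptadecanol needs AGPS to enter ether lipids, so a true knockout should show almost nothing above background. A clone with substantial incorporation still has a working pathway and should be set aside. Any odd-chain diacyl lipids are irrelevant to that decision, because they form without peroxisomes.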